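L95D is the mutation used to stop an equine virus's Rev protein from assembling with itself. I have been reading that it also upsets Rev's localization to the nucleus, where it collects RNA for export. Even RNAs that tolerate poor assembly are stranded, so assembly appears universally necessary.

My other reading concerns starved Zymomonas, whose ATP rises after an acid pulse. Deleting ATP synthase's catalytic portion abolishes the rise, but also weakens ATP production from glucose, which needs no synthase. Nobody knows why. In both examples I see two losses being entered under one name.

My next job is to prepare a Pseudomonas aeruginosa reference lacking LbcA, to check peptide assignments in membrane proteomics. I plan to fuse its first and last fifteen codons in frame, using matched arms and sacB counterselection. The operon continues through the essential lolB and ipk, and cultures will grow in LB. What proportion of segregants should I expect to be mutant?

I am also treating one alteration as one loss. But DNA inside a gene can start or protect the message for later genes, so its removal may deprive the cell of several products. Expression of lolB and ipk is my equivalent of Rev reaching the nucleus, or of the glucose response. The mechanisms differ, but I would make the same error, blaming LbcA for deaths caused by something else.

The textbook half assumes that mutants survive equally well. Here I should expect possibly none, and that comes from knowledge of the locus, since analogy only raises the suspicion. Although the evidence is slight, lbcA does not yield to in-frame deletion, yet can be replaced by aacC1 in the operon's direction alone. Perhaps the cassette's promoter keeps the essential genes going.

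My reference need not be unmarked. I will use co-oriented aacC1 with its promoter and no terminator, preserve lolB's ribosome-binding site and start codon, and plate on sucrose with gentamicin. After confirming that the vector and lbcA are absent, I will freeze the strain with its cassette still in place.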